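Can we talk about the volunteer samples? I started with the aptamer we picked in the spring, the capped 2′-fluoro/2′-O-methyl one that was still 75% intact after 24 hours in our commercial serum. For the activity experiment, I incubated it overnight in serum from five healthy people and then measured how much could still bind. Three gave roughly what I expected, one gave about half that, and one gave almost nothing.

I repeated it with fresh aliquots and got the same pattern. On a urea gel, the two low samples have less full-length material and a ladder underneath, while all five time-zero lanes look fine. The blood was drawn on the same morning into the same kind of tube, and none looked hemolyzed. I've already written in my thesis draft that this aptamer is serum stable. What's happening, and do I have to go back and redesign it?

Most likely those two donors have higher serum nuclease activity, and you probably don't need to redesign. Even a heavily modified aptamer's half-life can differ tenfold or more between human sera. The ladders and good time-zero lanes point to real degradation. Commercial serum can hide this variation because pooling averages it out, and processing or heat inactivation can lower activity.

Run all five sera beside the commercial lot at the same serum percentage, sampling at 0, 5, 15 and 30 minutes and 1, 2, 4, 8 and 24 hours. Include the pegaptanib oligonucleotide as a benchmark, matched for PEG status and capping, since harsh serum can rapidly degrade even an approved aptamer. If yours does at least as well in the worst serum and lasts long enough for your application in ordinary sera, it's reasonable to carry on. For a sample assay, a shorter incubation may be enough.

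If it consistently trails the benchmark, or you need overnight survival in everyone, map the cuts using the worst serum, ideally by LC-MS. Single-nucleotide steps down from full length suggest end trimming, so check that capping is complete and protect the neighboring positions. A few dominant fragments suggest internal cuts, which you can often block with local 2′-O-methyl or phosphorothioate substitutions. Recheck binding afterward, and save aliquots of both aggressive sera now for testing variants.

Do qualify the thesis sentence. You could write, "The aptamer remained 75% intact after 24 hours in commercial serum, but stability varied between individuals, with substantial degradation and loss of binding in two of five donor sera after overnight incubation."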